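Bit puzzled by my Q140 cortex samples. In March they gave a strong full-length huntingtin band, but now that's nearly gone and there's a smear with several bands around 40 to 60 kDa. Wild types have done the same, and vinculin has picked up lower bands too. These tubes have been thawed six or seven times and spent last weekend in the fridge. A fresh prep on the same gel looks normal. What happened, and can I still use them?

Your samples have been degraded by proteases, helped along by the repeated thawing and the weekend in the fridge. Huntingtin is large and easily cleaved, so it is among the first proteins to go. The same change in wild types and the extra vinculin bands show that the breakdown is general, while the normal fresh prep clears the gel, transfer and antibodies.

I wouldn't use these tubes for anything quantitative. The 40 to 60 kDa bands can't be interpreted as biological fragments, and normalizing won't rescue the data because proteins decay at different rates. Adding inhibitors now won't reverse the damage either. They are fine for practice gels, and your March results still stand.

Go back to frozen tissue or an untouched aliquot if you have either. Leftovers that were heated in sample buffer in March and kept frozen may also have survived, so run one beside the fresh prep and look for a strong full-length band and clean vinculin. If these tubes are all you have from those animals, SDS-insoluble aggregates may still be detectable by filter trap in uncleared homogenate or saved pellets, although I would treat that as exploratory. Fixed tissue from the same mice would offer a better view of aggregation.

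For the next prep, homogenize on ice with freshly added protease inhibitors, including 1 to 5 mM EDTA to restrain calpains. Clear the lysate at 4°C, take a little for the protein assay, then snap freeze single-use aliquots and store them at minus 80. It is worth heating a few gels' worth in reducing LDS buffer at 70°C for ten minutes that same day and freezing those too, so that repeats never touch your stock. Remake all the groups you plan to compare together, because differences in storage history can look like a genotype effect.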